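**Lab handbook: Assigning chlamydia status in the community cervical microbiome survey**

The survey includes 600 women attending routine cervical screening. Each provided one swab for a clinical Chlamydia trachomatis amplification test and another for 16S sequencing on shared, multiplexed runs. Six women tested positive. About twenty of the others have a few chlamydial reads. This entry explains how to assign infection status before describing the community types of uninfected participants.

Chlamydial reads in test-negative women can mostly reflect missed infections when a large share of the cohort is infected. Here only 1% tested positive, so there are very few infections to miss. Use the clinical labels and handle the trace reads as ordinary background.

1. **Record the expected number of misses.** The infected fraction among negatives is p(1−Se)/[p(1−Se)+(1−p)Sp], with p for prevalence, Se for clinical sensitivity and Sp for specificity. At 1% prevalence, 95% sensitivity and near-perfect specificity, it is about 0.05%, or less than one woman in this survey. Even 80% sensitivity gives only one or two. Diagnostic misses cannot account for twenty.

2. **Assign status from the amplification test.** A negative result is highly reliable in this population. Relabeling women on the strength of trace reads would swamp the small infected group with uninfected participants.

3. **Keep all six positives as infected, with or without reads.** Sequencing misses a substantial share of chlamydial infections, so an absence of reads cannot overrule the diagnostic.

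4. **Review blanks, plate maps and index assignments as for any run.** Comparable counts in blanks, or reads concentrated around high-burden samples, help locate the source. They also show whether other taxa may have moved between libraries.

5. **Apply the standard background filter to every library.** A uniform rule avoids creating artificial differences between participants. Archive the unfiltered table so that the decision can be audited.

6. **Retain the women with trace reads in the uninfected group, provided their libraries pass routine quality control.** Contamination or cross-talk is the leading explanation for their reads. Extra extractions and confirmatory qPCR are unnecessary for this purpose, because a rare missed infection would barely affect a description of nearly 600 women.

7. **Proceed with community typing.** Report the prevalence, the source of the labels and the filtering rule, so that readers can see why the clinical results were accepted.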